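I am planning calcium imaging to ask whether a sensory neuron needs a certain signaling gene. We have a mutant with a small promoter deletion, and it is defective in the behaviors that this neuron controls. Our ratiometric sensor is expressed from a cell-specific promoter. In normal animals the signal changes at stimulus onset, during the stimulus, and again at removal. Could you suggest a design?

Build the experiment around three genotypes: wild type, your promoter mutant, and a true null, all carrying the same sensor. Abnormal behavior does not show that the neuron has lost all gene function, so your allele alone could give the wrong answer. In worm AFD neurons, for example, a tax-2 promoter allele enlarges the late CO2 rise, whereas the null lacks it.

Prepare for weak fluorescence, since a cell-specific promoter can itself depend on the gene. Retain dim animals during crosses, sequence the alleles, and compare baseline brightness. Increase exposure where necessary and match wild-type controls to each setting. Record about 10–20 animals per genotype across several days, including mock stimuli.

Give each of your three phases its own (Rf − R0)/R0. Rf is the mean ratio in that phase. R0 comes from just before onset for the first two, and just before removal for the third. Pooling them can hide a selective loss.

Judge requirement from the null, after checking that noise could not conceal a normal response. Defects found in both mutants are your firmest results.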